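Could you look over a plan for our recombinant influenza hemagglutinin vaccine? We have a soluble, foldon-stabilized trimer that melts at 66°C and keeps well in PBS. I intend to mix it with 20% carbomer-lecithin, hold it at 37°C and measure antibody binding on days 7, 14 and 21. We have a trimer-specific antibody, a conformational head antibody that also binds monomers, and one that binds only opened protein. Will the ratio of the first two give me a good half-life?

Move your sampling much earlier, since everything may be over before day seven. In this adjuvant, unfixed HIV Env trimers of similar thermostability can lose all detectable binding within three days. Whether hemagglutinin does so needs testing.

Collect samples at 0, 2, 6, 12, 24, 48 and 72 hours, with a PBS control. Read the late ones at the lowest practical dilution and be ready for background values.

Drop the ratio. On Env, quaternary and monomer-compatible epitopes vanish together, and a ratio would hide that shared loss. For each of your first two antibodies, calculate 100 × response at time t / untreated starting response, within the linear range. Report the opened-protein response directly and run native gels, because a trimer can disappear without ever giving an open-form signal.

If loss is too rapid, try saponin complexes, which leave Env with about half its binding after a week. Alternatively, cross-link lightly with glutaraldehyde, check that your epitopes survive, and retest beside unfixed protein. Estimate a half-life only from points that actually span the decline.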